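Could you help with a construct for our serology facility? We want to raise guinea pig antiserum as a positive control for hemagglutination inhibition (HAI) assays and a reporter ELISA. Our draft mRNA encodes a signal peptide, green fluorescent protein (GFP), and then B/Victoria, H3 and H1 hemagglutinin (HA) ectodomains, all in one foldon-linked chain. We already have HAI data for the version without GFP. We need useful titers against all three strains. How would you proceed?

HAI titers come from antibodies raised against the HA as the animal's cells actually present it, and in a fusion that can depend on position. With another domain ahead of it, B HA can elicit a weaker response, even with foldons on both sides and long linkers. Your draft could therefore yield a poor B control, and possibly a weaker H3 control too.

First, move GFP to the C-terminus, giving signal peptide, B, H3, H1, GFP. This is the change that matters most. Retain the foldons, each flanked by glycine-rich linkers.

Second, check for full-length secreted protein by western blot. Fluorescence alone won't tell you that the HAs are intact.

Third, run a pilot beside your GFP-free fusion. I am extrapolating from limited mouse evidence to a new species and partner, so include your original draft if resources allow.

Finally, measure anti-GFP binding and HAI for every strain. Express each HAI comparison as 2^d with its confidence interval, where d is candidate minus control mean log2 titer. If GFP costs potency even in last place, deliver it on a second mRNA.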